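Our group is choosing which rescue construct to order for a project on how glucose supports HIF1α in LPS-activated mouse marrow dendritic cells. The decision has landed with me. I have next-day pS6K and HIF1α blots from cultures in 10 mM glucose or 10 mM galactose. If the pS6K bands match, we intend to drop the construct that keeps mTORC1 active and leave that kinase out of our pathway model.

The order depends on whether glucose shortage inhibits mTORC1, and these blots cannot settle that. In galactose, the cells cease producing nitric oxide, which frees their respiration to supply ATP. AMPK remains quiet and mTORC1 keeps working. I would expect matching pS6K bands even though real glucose shortage strongly reduces them, so our rule could discard a real branch of the pathway.

Nor can HIF1α decide the matter. It needs mTORC1, but it also needs glucose through another, unresolved route, and it disappears under both treatments.

Before ordering, I need to reduce glucose with nothing in its place.

1. I will give LPS for 8 hours in normal medium, since early activation requires glycolysis.
2. I will wash the cells into 10, 5, 2, 1 and 0 mM glucose with dialysed serum. Although 2 mM prevents HIF1α accumulation, the mTORC1 threshold may differ.
3. Alongside, I will run 10 mM galactose, glucose plus galactose to exclude direct sugar effects, and 20 nM rapamycin to define mTORC1 inhibition.
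4. About 20 hours later, I will check viability and blot pACC, pS6K, pS6 and HIF1α together. Phd3 mRNA will report HIF1α activity, because Hif1a mRNA does not follow the protein.
5. In galactose, I will check for reduced glycolysis (basal acidification minus that after 2-deoxyglucose) and increased ATP-linked respiration (basal oxygen consumption minus that after oligomycin).

If low glucose raises pACC and lowers pS6K in living cells, mTORC1 stays in the model. If galactose also removes HIF1α while sparing pS6K, I will draw a second glucose input and warn the group that activating mTORC1 alone is unlikely to rescue HIF1α. My expectations rest on qualitative blots about a day after activation, so the purchase should wait for our own, and the model should claim nothing about the first few hours.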